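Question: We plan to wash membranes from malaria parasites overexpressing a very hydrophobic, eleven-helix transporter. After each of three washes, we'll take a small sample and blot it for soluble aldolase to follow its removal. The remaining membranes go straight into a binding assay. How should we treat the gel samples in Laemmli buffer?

Best answer: Your transporter makes one pause, because a customary temperature step can alter a sensitive protein in a sample that looks unchanged. Freezing dye-labeled EF-Tu protein, for unknown reasons, can make more of it appear compact than really is. With very hydrophobic proteins, even 37°C in Laemmli buffer can abolish the band, probably by aggregation, so an expression check needs a room-temperature aliquot.

To mislead you, though, the loss must affect something you score. You are reading only aldolase, and the membranes for the binding assay never enter sample buffer. The transporter could disappear from every lane without changing your answer.

Use the ordinary preparation. Add an equal volume of 2× Laemmli buffer, incubate at 37°C for about 45 minutes, and load equivalent fractions from each wash.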